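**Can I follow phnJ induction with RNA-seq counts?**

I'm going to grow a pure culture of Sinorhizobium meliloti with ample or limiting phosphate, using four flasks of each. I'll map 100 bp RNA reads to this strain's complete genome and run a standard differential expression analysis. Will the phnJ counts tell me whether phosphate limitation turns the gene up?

**Best answer**

Yes. Counting phnJ becomes troublesome when short reads from mixed ocean communities are searched against protein references to estimate pathway prevalence. There it can outnumber its partner phnI about ten to one, so several subunits must agree before you make a claim.

Your reads come from a single strain and map to its own full sequence. There are no other organisms contributing reads and no genes missing from your reference. Normalize the libraries as usual, test across your replicates, and report the phnJ fold change with its adjusted p-value.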